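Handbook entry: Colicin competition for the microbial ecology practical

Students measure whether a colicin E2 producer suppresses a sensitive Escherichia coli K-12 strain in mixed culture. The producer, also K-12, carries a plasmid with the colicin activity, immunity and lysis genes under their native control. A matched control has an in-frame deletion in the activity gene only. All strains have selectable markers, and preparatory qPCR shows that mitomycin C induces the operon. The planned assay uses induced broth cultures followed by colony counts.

Induction can mislead when a bacteriocin has no route out of the cell. Syringacin M, which lacks a known lysis gene, probably stays inside after mitomycin C or UV treatment, so those co-cultures are dried to release it and then regrown. This plasmid includes a lysis gene. The SOS response therefore triggers both production and release, and the usual broth assay is appropriate without any drying.

1. Grow all three strains separately in LB at 37°C to early exponential phase. Actively growing cells respond well to induction.
2. Wash the cells and match their densities. This removes selective antibiotics that could harm the partner.
3. Mix the sensitive strain 1:1 with the producer and, in other flasks, with the control. Use at least three independent cultures so that variation can be estimated.
4. Plate a sample of each inoculum to confirm that the mixtures start alike.
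5. Split each mixture and add mitomycin C to one half, wearing gloves and following the cytotoxic waste rules. Choose a dose that induces the producer while largely sparing the sensitive strain alone, since heavy drug killing would obscure the comparison.
6. Shake at 37°C for about three hours to allow synthesis, release and killing.
7. Dilute promptly and plate on selective agar for each strain. Prompt dilution limits further exposure to the drug and free colicin.
8. Calculate log10(sensitive CFU with control / sensitive CFU with producer) within each treatment. Both induced mixtures received the drug, so a positive value reflects the colicin.

Expect producer counts to drop after induction, because release kills the releasing cell. Some suppression without the drug is also normal, as a few cells induce spontaneously. If none appears in either treatment, spot filtered supernatants from producer and control on a sensitive lawn to check the stocks.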